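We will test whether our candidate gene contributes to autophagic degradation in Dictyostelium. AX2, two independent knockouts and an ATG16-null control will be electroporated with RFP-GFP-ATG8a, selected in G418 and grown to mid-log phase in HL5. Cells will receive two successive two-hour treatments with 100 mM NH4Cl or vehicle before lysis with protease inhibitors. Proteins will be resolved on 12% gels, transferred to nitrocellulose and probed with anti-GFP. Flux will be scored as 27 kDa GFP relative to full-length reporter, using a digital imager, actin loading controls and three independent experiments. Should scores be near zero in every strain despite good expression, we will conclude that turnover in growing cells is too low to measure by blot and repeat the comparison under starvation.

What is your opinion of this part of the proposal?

A cleavage assay depends on a recognisable fragment surviving in the lysosome long enough to accumulate. Dictyostelium lysosomes are very acidic and can destroy GFP quickly, so your ammonium chloride treatment makes sense. Although 100 mM sounds high, repeated pulses in this organism should slow proteolysis enough to preserve fragments without necessarily stopping cleavage. Growth in HL5 may limit autophagy, but some basal turnover is expected, and the ATG16-null strain should expose cleavage unrelated to autophagy.

My larger concern is which fragment you expect. Scoring 27 kDa GFP comes from reporters carrying a single GFP, where digestion of the attached protein leaves one resistant barrel. Yours carries two resistant barrels joined together. Removing ATG8a would leave RFP-GFP at roughly 55 kDa, and free GFP appears only if the linker is also cut or RFP is degraded. That depends on the linker sequence and on the very proteases you are restraining with ammonium chloride. Anti-GFP could therefore show the full-length reporter at roughly 70 kDa, a substantial product near 55 kDa and almost nothing at 27 kDa, even with healthy flux.

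This matters most for your fallback. Near-zero scores in every strain could simply mean that the product is running at a size you do not score. Good expression, even loading and the ATG16-null control would not distinguish that from low turnover if only the 27 kDa band is measured. Starvation could then reproduce the same failure, while shifting the question away from growing cells.

I would keep the experiment and change the scoring. Image the whole lane and quantify the RFP-GFP band, along with any free GFP, relative to full-length reporter, accepting a fragment as autophagic only if it is clearly reduced in the ATG16-null strain. Move to starvation only if neither product shows that pattern. I am only moderately sure that the larger fragment will dominate, but confident that absent free GFP alone risks a false conclusion of low turnover.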